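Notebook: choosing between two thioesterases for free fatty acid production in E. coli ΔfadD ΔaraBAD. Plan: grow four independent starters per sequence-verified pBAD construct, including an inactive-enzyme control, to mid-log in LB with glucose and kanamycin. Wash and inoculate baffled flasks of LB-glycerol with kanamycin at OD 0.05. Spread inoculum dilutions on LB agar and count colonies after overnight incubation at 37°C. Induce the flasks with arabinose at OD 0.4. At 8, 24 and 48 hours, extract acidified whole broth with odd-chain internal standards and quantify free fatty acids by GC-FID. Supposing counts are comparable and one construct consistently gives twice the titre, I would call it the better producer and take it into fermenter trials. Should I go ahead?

The comparison depends on whether fatty acid made by each enzyme has a similar chance of reaching the detector. Product can stay in cells, dissolve in the medium or separate as solids, and the split varies with chain length. That would undermine a supernatant assay, but extracting acidified whole broth collects these pools, while the odd-chain standards correct for extraction losses. Deleting fadD largely blocks reconsumption. Evaporation could matter for very short acids, but is unlikely to create a twofold gap among the usual medium- and long-chain products. Background from LB and membrane lipids should appear in your inactive-enzyme control.

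The plates lack kanamycin, so they count viable cells whether or not those cells carry the plasmid. That would matter if you were using them to demonstrate plasmid retention after production. Here they only check the inoculum, which comes from mid-log starters under selection, with glucose repressing expression. A large plasmid-free fraction is unlikely at that point, and selection continues in the flasks. Inducing at the same OD further limits the effect of small starting differences.

Unequal induction also seems unlikely to mislead you. Washing removes the glucose, glycerol causes little catabolite repression, and the araBAD deletion prevents the cells from consuming the inducer. One enzyme may express better or burden its host less, but those are legitimate reasons for a construct to be the better producer, and you are making no claim about catalytic rate. Sampling at 8, 24 and 48 hours should reveal an early lead that later disappears.

I would go ahead as planned. With comparable inocula and a consistent twofold advantage in titre, I would be fairly confident that you have identified the better producer under these flask conditions. There remains a risk that the margin changes with feeding, aeration and higher cell density, which is what your fermenter trials will test.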